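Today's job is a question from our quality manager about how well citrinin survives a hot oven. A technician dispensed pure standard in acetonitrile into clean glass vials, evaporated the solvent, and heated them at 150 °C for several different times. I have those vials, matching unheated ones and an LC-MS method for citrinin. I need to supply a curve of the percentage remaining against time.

Heated citrinin makes me stop and consider bound forms. When starch is present, some toxin can become attached to it, and I would need an α-amylase digest and a search for decarboxylated conjugates such as m/z 369.154 to see that. These vials held only the standard, however. There was no starch or sugar to react with, so dissolving the residue and measuring it directly is right.

I'll add the same volume of solvent to every vial, mix thoroughly, and dilute into the calibration range. The unheated vials will show whether dried citrinin redissolves properly. I'll inject in random order, with solvent blanks and a check standard through the run.

For each time, the percentage remaining is 100 times the amount in the heated vial divided by the mean amount in the unheated vials. I can also watch for decarboxycitrinin, an ordinary thermal breakdown product.

My report will say that the curve describes dry citrinin on glass. It will not establish how the toxin behaves in food, or whether the residue is harmless.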